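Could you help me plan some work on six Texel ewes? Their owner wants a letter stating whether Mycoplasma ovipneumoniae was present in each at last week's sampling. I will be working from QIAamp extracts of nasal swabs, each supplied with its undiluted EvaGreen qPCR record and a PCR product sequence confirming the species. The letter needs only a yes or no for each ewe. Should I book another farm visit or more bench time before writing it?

You need neither. Nasal extracts do cause trouble when an animal is about to be called negative. Column-purified sheep swab DNA can inhibit a dye-based qPCR for this organism, for reasons that remain unsettled, and an affected assay misses most infected animals when only undiluted nasal DNA is tested. That is why screening normally calls for nasopharyngeal swabs, an additional well at 1:10, and a conventional PCR cross-check of negatives.

Your six ewes, however, each come with a sequence-confirmed positive, and the owner is asking only about presence. Inhibition can delay or erase a signal, but it cannot supply the organism's sequence. Sequencing also deals with the concern that a related mycoplasma produced the product. A deeper swab or a diluted well would leave your answer unchanged.

Match each sequence record to its ear tag and sampling date, and check the run's negative controls as you normally would. Leave bacterial load out of the letter. Then report that M. ovipneumoniae was detected in all six ewes and confirmed by sequencing.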